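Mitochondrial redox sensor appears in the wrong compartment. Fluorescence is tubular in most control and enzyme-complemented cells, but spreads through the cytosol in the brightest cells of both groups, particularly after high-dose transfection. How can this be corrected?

Lower the expression. Cytosolic signal in the brightest cells of both groups most likely means that the sensor is being made faster than mitochondria can import it. The tubular pattern elsewhere shows that the targeting sequence works.

Try one half, one quarter and one tenth of the current sensor DNA, keeping total DNA constant with empty plasmid. For a 35 mm dish, 100 to 500 ng of sensor plasmid is a reasonable range. Image at about 48 hours and choose the lowest dose that gives tubular fluorescence comfortably above background in both channels. Transient transfection always leaves some very bright cells, so for a longer project, use a weaker promoter such as PGK, or lentivirus at an MOI around 0.3 followed by sorting for modest expression.

Transfection toxicity may contribute, because import requires membrane potential. To check, stain with 20 nM TMRM for 30 minutes, assuming the sensor is green. Diffuse sensor around bright, tubular mitochondria indicates overload. Weak TMRM staining with fragmented mitochondria indicates injury, in which case reduce the transfection reagent and total DNA together, and change the medium after four to six hours.

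If diffuse signal persists in healthy, dim cells, switch to a construct with two to four tandem COX8 targeting sequences. Brief permeabilization with titrated digitonin is a useful check, since it releases cytosolic sensor while leaving the matrix pool in place.

For existing data, exclude mislocalized cells using one brightness ceiling and one localization rule, applied blind to both groups, and report the fraction excluded. Fluorescence over the nucleus is a convenient measure of spillover because that region contains no mitochondria. A mitochondrial mask alone won't fix the problem, as overlapping cytosolic sensor still contributes its own redox signal. Plot the sensor ratio against brightness and work within the range where the two are independent. If this is a roGFP probe, confirm its range at the new dose with DTT and diamide.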